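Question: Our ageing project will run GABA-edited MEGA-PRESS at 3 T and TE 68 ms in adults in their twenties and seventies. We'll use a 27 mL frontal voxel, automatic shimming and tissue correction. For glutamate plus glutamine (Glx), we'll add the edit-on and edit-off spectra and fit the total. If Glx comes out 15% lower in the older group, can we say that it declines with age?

Best answer: You'd be extracting a weakened, overlapped signal from groups whose peaks may differ in sharpness. Broader peaks probably make it harder for a fit to apportion shared signal, so an estimate can move while the concentration stays put. If peak width differs by group, that movement resembles biology.

Older brains often give broader lines, and your summed spectrum keeps the signals surrounding Glx. The artefact could go either way, creating an apparent decline or concealing one, and tissue correction doesn't address it.

The reason for suspicion comes from HERMES, a related editing method. Its sum-spectrum Glx can depend on linewidth and vary more between adults than its GABA-difference Glx, despite using all the data without subtraction. Neither reliably sorts people as short-TE PRESS does, whatever multiplier is applied. Labs disagree about this, and MEGA-PRESS may behave differently, so it needs checking in your data.

Make same-voxel short-TE PRESS your primary Glx measure. With age labels hidden, calculate the coefficient of variation and linewidth correlation for PRESS, sum and difference estimates. Then compare linewidths between groups and adjust the age comparison for them. Lower Glx that persists in adjusted PRESS would support an age difference, while a drop confined to the sum should be reported as exploratory.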